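When does a negative result say more about the rule than the sample?

Single mammary cells grown in gel are often scored as progenitors only if they form visible organoids. Those making small clones are missed, although replating the seemingly empty wells shows that they contain productive cells.

Drug sites tagged by a light-reactive analogue are often believed only if surplus drug prevents tagging. With weak, fatty drugs, true sites can fail, possibly because the analogue holds on more tightly. Both criteria exclude one kind of real case.

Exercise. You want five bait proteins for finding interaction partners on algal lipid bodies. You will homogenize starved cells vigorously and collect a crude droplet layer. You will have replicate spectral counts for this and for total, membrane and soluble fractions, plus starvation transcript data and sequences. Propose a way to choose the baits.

Solution. An enrichment threshold would sort proteins as visibility sorts wells, or competition sorts sites, and could cost you good baits. In such preparations a true, abundant coat protein may exceed none of the controls. Dilution by contaminants and loss of coat into other fractions are plausible but unproven reasons.

High abundance should therefore suffice for admission. Divide each count by protein length and normalize to the sample's sum. Take the top 10%, remove obvious contaminants and work down, without promoting scarce proteins for induction or hydrophobic anchors. Intact droplets and an abundant known coat protein justify proceeding, and its ratio supplies no cutoff. Since only a minority may localize, check each bait against a neutral lipid stain.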